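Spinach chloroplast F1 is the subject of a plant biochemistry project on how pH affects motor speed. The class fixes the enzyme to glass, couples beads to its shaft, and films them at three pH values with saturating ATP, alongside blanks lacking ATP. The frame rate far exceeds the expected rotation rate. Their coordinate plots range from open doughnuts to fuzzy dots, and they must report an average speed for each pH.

**1. Would the doughnuts alone give a fair average?**

They might not. Fuzzy dots can hide the majority of turning enzymes, and doughnuts can run slower, so the average could fall short by around a fifth. That amount is uncertain for this enzyme. Adding the dots to an angle analysis also understates speed, since jitter across the center loses revolutions.

**2. How can a dot be recognized as a rotor and timed?**

Its spectrum favors one direction. Discard paired beads and tracking jumps, then split the power spectrum of x + iy into forward F and reverse R. Above the drift frequencies, sum(F − R)/sum(F + R) should reach 0.15 for the whole track and 0.2 during sustained spinning. Fit a Gaussian to the spinning portion's F − R, requiring it to capture at least 80% of the area. Its center is the rotation rate. Make the thresholds strict enough to reject nearly all blanks, and average the accepted rates at each pH.

**3. If angle and spectral speeds agree for doughnuts, is using only doughnuts justified?**

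No, that agreement tests only the estimator. To test selection, compare the spectral speeds of doughnuts and accepted dots at each pH.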